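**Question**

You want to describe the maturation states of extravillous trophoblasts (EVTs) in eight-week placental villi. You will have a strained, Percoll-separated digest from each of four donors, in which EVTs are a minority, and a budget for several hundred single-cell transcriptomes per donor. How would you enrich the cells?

**Model answer**

The obvious handle is the surface protein HLA-G, but selecting on one marker can also recover unintended populations. Their properties are attributed to the target whenever the measurement pools them. From villi, anti-HLA-G beads recover weakly stained, multinucleated syncytiotrophoblast fragments along with EVTs, and a bulk lysate acquires their hormone transcripts unless they are first removed by size.

In this project each captured object gets its own transcriptome. Thousands of genes establish its identity, and a fragment can be recognised by its syncytial profile. The selection only needs to make EVTs common enough to sequence economically.

I would therefore use ordinary anti-HLA-G magnetic selection, wash and count the eluate, and proceed directly to single-cell capture. After routine quality filtering, clustering and annotation, I would analyse maturation within the EVT clusters, which express high HLA-G and MMP2.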